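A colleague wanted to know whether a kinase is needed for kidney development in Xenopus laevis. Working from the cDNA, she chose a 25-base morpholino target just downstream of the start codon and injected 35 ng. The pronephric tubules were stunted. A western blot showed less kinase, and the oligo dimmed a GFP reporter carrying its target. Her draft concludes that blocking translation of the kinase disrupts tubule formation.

The mechanism is not yet established. Faulty splicing also lowers protein levels, and an intronless reporter cannot reveal it.

She should first align the target with genomic sequence, because cDNA hides exon boundaries. If it straddles a junction, she should count the consecutive matches on each side. About 12 can be enough to cause intron retention, although the evidence is thin and no minimum is known. If it lies inside an internal exon, that exon may be skipped, even when it contains the start codon.

The deciding test is RT-PCR on embryos given 35 ng. Primers in the exons flanking the junction, or on either side of the targeted exon, will reveal a longer retained product or a shorter skipped one. A longer band counts only if it survives DNase, requires reverse transcriptase and is enriched over control-injected siblings. She should sequence abnormal bands, look for premature stops, and measure correctly spliced RNA against a reference transcript, since decay can hide retention. Before submitting, she should also reproduce the phenotype with a non-overlapping morpholino and check splicing of close paralogues.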